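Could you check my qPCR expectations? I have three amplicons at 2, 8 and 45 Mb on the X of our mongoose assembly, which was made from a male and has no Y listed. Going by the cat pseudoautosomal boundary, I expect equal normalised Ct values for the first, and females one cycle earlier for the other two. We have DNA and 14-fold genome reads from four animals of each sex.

Allow a third outcome, which is no female amplification. Your assembled X could include megabases of Y, and cat coordinates cannot tell you where.

First scale each animal's reads to its autosomal depth, keep the zeros, and calculate female/male depth around each amplicon. Near two, expect females one cycle earlier. Near one, expect matching Ct values. Below about 0.3, suspect Y and expect product only in males, unless the primers also recognise an X copy.

Confirm by PCR in all eight animals, including any borderline locus, as real Y can exceed 0.3.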